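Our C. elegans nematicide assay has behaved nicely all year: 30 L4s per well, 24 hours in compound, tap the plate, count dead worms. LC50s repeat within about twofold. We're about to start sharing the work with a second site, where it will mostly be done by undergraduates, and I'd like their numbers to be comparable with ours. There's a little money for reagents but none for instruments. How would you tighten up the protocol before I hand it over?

I'd put most of the effort into scoring, because deciding whether a worm has responded is where new people will differ most. Your assay is sound, so keep the format and write down what you currently do by habit.

- Define immobile as no movement within five seconds of a set number of taps. Supply example videos, code the plates, and have each student match your counts within about ten percentage points before starting.
- Send your own strain, freeze it at both sites and rethaw every few months. Specify synchronisation, food, temperature and hours to L4, with a photograph of the right stage.
- Supply single-use compound aliquots from one batch, and fix the plate type, medium, volume and DMSO concentration.
- Include solvent controls on every plate and a full curve of one reliable killer in every run. Accept runs with at least 90% of controls moving and a reference value within twofold to threefold of your usual one.
- Share one spreadsheet for raw counts and fit all curves the same way. Report them as EC50s for immobility, since a paralysed worm can fail the tap test too.

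Spend the money on the shared stocks. Where you need to claim that a compound kills, confirm it with SYTOX Green, provided either site already has fluorescence, and validate the stain on untreated and heat-killed worms first.

Before handing over, run three blinded compounds on three separate days at both sites. Agreement within about twofold means you're ready. If there's a consistent offset, swap videos first to separate scoring from culture differences.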